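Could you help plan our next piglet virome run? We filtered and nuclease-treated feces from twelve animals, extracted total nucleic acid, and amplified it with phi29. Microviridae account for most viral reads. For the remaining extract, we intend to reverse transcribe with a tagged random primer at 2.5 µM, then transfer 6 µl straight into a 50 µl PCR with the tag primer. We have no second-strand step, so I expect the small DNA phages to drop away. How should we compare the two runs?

Tagged reverse transcription run directly into PCR recovers single-stranded DNA (ssDNA) viruses from enriched stool without separate second-strand synthesis. Your protocol is a form of sequence-independent single-primer amplification (SISPA), and Microviridae may dominate it just as they did with phi29. The likely explanation, still untested, is that reverse transcriptase copies ssDNA and leftover tagged primer supplies the second tag during PCR.

1. Calculate the carryover. Its upper limit is the primer concentration in reverse transcription times the transferred volume, divided by the PCR volume. Yours is 2.5 × 6 / 50 = 0.3 µM, a normal working concentration. Keep handling uniform, because adding a cleanup could change the result.

2. Revise your prediction to a similar or somewhat higher Microviridae share, and budget reads accordingly. Compare each piglet with itself, since differences between animals may exceed those between workflows.

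3. Choose the workflow for your goal. SISPA may give more viral reads, while phi29 may give longer contigs, more complete genomes, and less ribosomal contamination.

4. Map both runs to your assemblies combined with a gut virus catalog that covers pigs. Summarize by family and genome type, then repeat without Microviridae and Caudoviricetes to reveal smaller differences. Include RNA virus references before interpreting a low RNA share.

5. Measure abundance independently, because the two runs could agree through a shared bias. Reserve unamplified extract now for quantitative PCR of the leading Microviridae and some double-stranded phages. Known single- and double-stranded spike-ins, or ssDNA-compatible libraries without preamplification, would also serve. Standard unamplified libraries underrepresent ssDNA.

This expectation rests on limited human stool evidence, and results differ among laboratories. It may not transfer to piglets, or to protocols with heat denaturation and tagged Klenow extension. Run a few paired extracts before committing all twelve.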